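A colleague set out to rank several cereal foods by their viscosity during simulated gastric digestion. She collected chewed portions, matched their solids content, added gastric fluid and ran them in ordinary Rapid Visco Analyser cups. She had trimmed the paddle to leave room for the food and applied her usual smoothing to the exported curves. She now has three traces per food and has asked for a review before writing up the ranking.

Review: I would repeat these runs before ranking anything. A chewed bolus holds together, and a smooth cup offers nothing to stop it circling with the paddle. Trimming the blades probably makes that easier. Even a tidy curve could therefore come from an intact lump in thin liquid. Neither the size nor the direction of the error is known, so it cannot be corrected afterwards.

The essential change is to restore the standard paddle and mount three plastic baffles, each 1 × 1 × 50 mm, vertically at 120° intervals inside the cup. The tightest gap drops from 1.9 mm to roughly 1 mm, and the bolus meets fixed edges that tear it apart. Verify free rotation and that the mounting withstands warm acid, then look during a pilot to confirm that nothing rides on the blades.

Also drop the smoothing and save one reading per second. Short spikes probably reflect pieces catching, and their disappearance indicates relative disintegration speed, though not piece size or count. Rank foods on the final baseline, labelled as comparative because the geometry has changed.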